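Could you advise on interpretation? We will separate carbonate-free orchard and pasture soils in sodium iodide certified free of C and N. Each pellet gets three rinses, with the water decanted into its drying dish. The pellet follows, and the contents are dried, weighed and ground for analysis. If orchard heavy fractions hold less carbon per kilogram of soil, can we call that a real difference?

Most people would ask about inorganic carbon, but your soils have none.

Rinsing before a total is measured looks more troubling, since a cleanup can bias a result by throwing away part of the target. Bacterial surveys do this when they reject reads from a related gene that supplies most of some species' signal. Likewise, three washes of a sodium-treated pellet can send about a tenth of soil carbon down the drain.

That requires something to be discarded, however, and your rinse water dries in the same dish as the pellet. Whatever leaves the particles stays in the sample. Go ahead, multiplying concentration by the whole dried mass and dividing by starting soil mass. A difference consistent across field replicates can be read as real.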